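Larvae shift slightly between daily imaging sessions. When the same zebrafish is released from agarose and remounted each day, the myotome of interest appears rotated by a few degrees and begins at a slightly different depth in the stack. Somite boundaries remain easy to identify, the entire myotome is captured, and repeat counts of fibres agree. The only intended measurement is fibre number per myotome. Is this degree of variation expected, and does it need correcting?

Yes, this is expected, and it doesn't need correcting. A remounted larva never lies in exactly the same position, and a few degrees of rotation or a different starting depth won't change the number of fibres in a myotome. You capture the whole myotome, can identify its boundaries and get matching repeat counts, which is what this measurement requires.

Keep identifying the same myotome by counting somites from a fixed landmark such as the vent. Set the top and bottom of the stack afresh each day, with a margin of about 10 to 20 µm, and keep the same z-step and counting rule. Count through the stack, since fibres that overlap in a projection can look different with a small tilt. Having the first day's image open at the microscope makes finding the spot quicker.

Registration would only become useful if you later wanted to follow individual fibres or compare positions between days. For a figure, you can simply rotate and crop copies to match, while continuing to count from the original stacks.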